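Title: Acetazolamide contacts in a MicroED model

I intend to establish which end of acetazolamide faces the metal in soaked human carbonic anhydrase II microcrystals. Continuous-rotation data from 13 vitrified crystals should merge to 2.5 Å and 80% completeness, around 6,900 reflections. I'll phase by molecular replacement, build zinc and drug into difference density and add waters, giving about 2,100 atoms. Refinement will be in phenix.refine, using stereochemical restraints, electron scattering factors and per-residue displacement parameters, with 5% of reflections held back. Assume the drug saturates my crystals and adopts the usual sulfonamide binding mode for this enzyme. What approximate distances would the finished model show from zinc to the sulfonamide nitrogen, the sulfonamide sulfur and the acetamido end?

The usual binding mode largely fixes these distances. The deprotonated sulfonamide nitrogen replaces the zinc-bound water, completing a tetrahedron with His94, His96 and His119. A zinc–nitrogen bond near 2.0 Å, a nitrogen–sulfur bond near 1.6 Å and an angle around 120° put the sulfur about 3.1 Å from the metal. The thiadiazole ring then carries the acetamido group towards the mouth of the pocket.

The main question is whether your data would reproduce that geometry regardless of starting coordinates or random seed. You have about 6,300 positional parameters, plus displacement parameters, against roughly 6,550 working reflections, which would be inadequate for unrestrained refinement. However, stereochemical restraints supply much of the missing information, and the drug is small and largely rigid. I would expect positional uncertainty of roughly a few tenths of an ångström, somewhat worse along any poorly sampled direction. Confusing the two ends would require errors of several ångströms.

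You might also worry about building the drug backwards, since sulfur stands out less with electrons than with X-rays. Even so, the bulky tetrahedral sulfonamide differs from the flat acetamido group, and at full occupancy a reversed pose should give poorer density fit and implausible coordination. Refining both poses is an easy way to show this. If you restrain the zinc–nitrogen bond, say so, because its final length will partly reflect the target.

Your finished model should show zinc about 2.0 Å from the sulfonamide nitrogen, about 3.0 to 3.2 Å from the sulfonamide sulfur, and roughly 7 to 10 Å from the acetamido group, with its nitrogen at the near end of that range and its methyl at the far end. That comfortably establishes that the sulfonamide faces the metal.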